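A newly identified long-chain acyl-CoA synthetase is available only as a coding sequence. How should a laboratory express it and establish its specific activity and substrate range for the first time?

I would express it in an E. coli fadD mutant, which lacks the host's long-chain synthetase. Clone it with an N-terminal His tag and its native stop codon under a promoter the strain supports (T7 needs a DE3 host). In mammalian ACSLs, a C-terminal tag can lower activity while leaving normal-looking kinetics, probably by hindering closure of the C-terminal domain. This may not hold for your enzyme, so check activity per enzyme against an untagged version. Induce at an OD600 of 0.6 with 0.2 mM IPTG, and grow overnight at 18 °C. Include empty vector, and blot soluble and membrane fractions. If it is inactive even untagged, try yeast lacking FAA1 and FAA4.

Assay at 37 °C in 100 mM Tris pH 7.4, 8 mM MgCl2, 5 mM ATP, 0.25 mM CoA, 1 mM DTT, 0.03% Triton X-100 and 50 µM radiolabeled palmitate or oleate. Start with 1 to 10 µg protein for five minutes. Stop with Dole's reagent, remove free fatty acid with heptane, and count the aqueous phase. Run no-CoA blanks, confirm linearity with time and protein, and keep conversion below 10%.

Report nmol/min/mg, remembering that the enzyme's own specific activity requires nickel purification, usually in detergent, or a calibrated blot.

For substrate range, screen C8 to C24, including unsaturated acids, then measure apparent Km and Vmax for the best. An NADH-coupled AMP assay avoids buying every label and suits purified enzyme, while LC-MS suits crude membranes and confirms the product. Keep detergent constant, since poor solubility can masquerade as selectivity.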